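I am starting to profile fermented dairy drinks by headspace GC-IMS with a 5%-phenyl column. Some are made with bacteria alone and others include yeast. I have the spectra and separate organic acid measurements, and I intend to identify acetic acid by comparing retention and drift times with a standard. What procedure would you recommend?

Let your bacterial drinks test the assignment. Around 700 mg/L of acid can be invisible to IMS, while ethyl acetate and diacetyl in yeast ferments may occupy three of its peak positions. Laboratories differ on this overlap, so verify it locally.

Inject all three compounds and ethanol individually. Then examine a yeast-free drink containing at least as much acid as the others, or add acid while holding pH constant. Absent or unchanged peaks argue against the acid. In that case, provisionally rename only those matching your ester or diacetyl standards, record the overlap and use your separate acid measurements. Seek GC-MS confirmation, remembering that scans starting above m/z 47 lose the main acid and ester ions.

Should diacetyl overlap the acid, use a polar column or, hardware permitting, test a mixture across drift tube temperatures of 60–140 °C. Heat adds noise, so keep the coolest setting that separates them, possibly about 120 °C. Finally, recheck the standards and an ethanol-rich drink there, paying separate attention to ethyl acetate.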